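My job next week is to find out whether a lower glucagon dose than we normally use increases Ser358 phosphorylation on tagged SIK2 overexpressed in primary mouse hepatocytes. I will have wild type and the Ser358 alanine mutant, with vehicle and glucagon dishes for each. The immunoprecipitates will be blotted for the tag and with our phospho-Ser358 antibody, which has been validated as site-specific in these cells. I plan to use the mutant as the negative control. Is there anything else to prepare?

SIK2, glucagon and a single alanine mutant make me pause, because that combination can mislead with Akt-substrate or PKA-substrate antibodies. Those reagents each detect several sites on overexpressed hepatocyte SIK2. The induced band survives one substitution and only disappears with three or four, so a real site can be dismissed by mistake.

My antibody, however, is validated for Ser358 alone. Glucagon can increase phosphorylation elsewhere on SIK2 without adding to this band. The single substitution removes the one site being detected, so it should erase the signal, and it is the right negative control. Mapping other sites or building combined mutants would add nothing to the question I have been given.

I will run it in the usual way.

1. I will express wild type and the mutant at similar levels in cells from the same hepatocyte preparation.
2. I will treat each with vehicle or the lower glucagon dose for the same time. One extra wild-type dish will get our normal dose as a positive control.
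3. I will lyse the cells on ice with phosphatase inhibitors and immunoprecipitate through the tag.
4. I will run the samples on one gel and probe for phospho-Ser358 and the tag, keeping exposures within the linear range. The tag band will show that a blank mutant lane really contains SIK2.
5. I will divide each phospho-signal by its tag signal and subtract the vehicle ratio from the glucagon ratio.
6. I will repeat this with independent hepatocyte preparations.

If the lower dose consistently raises the wild-type ratio while the mutant stays at background, I will report that it increases Ser358 phosphorylation on the expressed protein. If only the normal dose does so, I will report no detectable increase at the lower dose. The two constructs I have are enough, so I will book the hepatocyte isolation.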